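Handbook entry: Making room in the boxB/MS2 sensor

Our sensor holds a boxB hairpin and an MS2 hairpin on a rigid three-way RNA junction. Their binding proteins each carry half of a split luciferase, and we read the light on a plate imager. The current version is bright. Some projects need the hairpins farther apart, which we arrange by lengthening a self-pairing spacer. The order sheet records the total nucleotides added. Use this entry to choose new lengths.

1. Fold each complete design and count the new base pairs between the hairpins. Start with half the added nucleotides, because they supply both strands.

2. Assign each pair 33 degrees and 0.28 nm. Ten added nucleotides give about 165 degrees, and twenty give about 330. Applying 33 degrees per nucleotide would make the ten-nucleotide insert look aligned when it faces away.

3. Choose by rotation first and distance second. A half turn can extinguish the light even with flexible protein linkers, whereas a full turn should only dim it. Favor twenty over ten.

4. Build a series covering at least 20 added nucleotides, in both hairpin orders, before changing stems or linkers. The conversion is inferred from one other scaffold family, so look for a trough and rebound in ours.

5. Titrate the RNA and compare matched amounts against reporter alone, because excess RNA separates the halves. Single hairpins and a binding mutant should stay dark.

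6. Check dark designs for misfolding, which also removes signal.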